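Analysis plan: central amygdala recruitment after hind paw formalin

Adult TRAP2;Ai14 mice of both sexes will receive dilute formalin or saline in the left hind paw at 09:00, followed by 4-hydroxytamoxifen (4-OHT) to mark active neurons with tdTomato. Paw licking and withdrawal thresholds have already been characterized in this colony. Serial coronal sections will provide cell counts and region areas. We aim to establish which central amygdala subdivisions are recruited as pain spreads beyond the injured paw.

The main design decision is the 4-OHT delay, provisionally five hours, with dosing at 14:00. Dosing at 10:00 would match peak Fos, but restraint and puncture also induce CreER in this region. Cells marked for that reason cannot be identified afterward, even with a saline control. Saline labeling can remain raised at two hours, whereas by five it should be near baseline while formalin-driven activity persists.

1. Mice will be habituated for five days and housed singly from three days before labeling through one day after. No general anesthetic will be used during labeling, because it activates central amygdala neurons.

2. We will prepare fresh 4-OHT at 5 mg/mL in saline containing 5% DMSO and 5% Tween-80 and administer 50 mg/kg intraperitoneally. Any switch to oil will require retesting the delay.

3. Because the timing evidence is preliminary and comes mainly from TRAP1 mice, a pilot will cross formalin and saline with two- and five-hour delays. A fifth group will receive only 4-OHT. We will adopt the delay at which saline approaches that group and formalin remains high, regardless of which delay marks the most neurons.

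4. A blinded observer will count the capsular, lateral and medial divisions in each hemisphere at matched rostrocaudal levels. Density will be cell count divided by sampled area.

5. After confirming that treatment does not alter primary visual cortex labeling, we will calculate normalized labeling as subdivision density divided by visual cortex density in the same mouse.

6. We will test whether normalized labeling is greater after formalin than saline. Each mouse will contribute one value per subdivision and side, with correction for multiple comparisons.

Conclusions from late dosing will apply to neurons active during the transition to sensitization. Cells active only during acute licking may be missed and would require a separate, earlier-dosed cohort.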